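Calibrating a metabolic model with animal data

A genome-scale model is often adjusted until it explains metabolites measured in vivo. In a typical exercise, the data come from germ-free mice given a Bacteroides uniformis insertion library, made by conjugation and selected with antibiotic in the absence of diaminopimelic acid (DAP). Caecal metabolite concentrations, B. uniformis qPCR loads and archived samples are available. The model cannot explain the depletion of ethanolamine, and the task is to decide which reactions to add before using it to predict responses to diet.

Before adding reactions, verify that the data describe one species. The E. coli conjugation donor can survive this selection, accompany the library into mice and consume ethanolamine. B. uniformis qPCR would miss it, and the fitted model would carry another organism's metabolism into every dietary prediction. The frequency of carryover is not established, so test the archived material.

Spread the inoculum on aerobic plates with and without DAP. Whether or not colonies appear, obtain shotgun profiles of caecal DNA, with germ-free, blank and donor-spiked controls. Confirm any E. coli using donor-specific markers and culture. Calculate each species' load as its genome-size-corrected share of bacterial reads times the flow cytometry count per gram.

If B. uniformis alone is detected, record the detection limit and proceed with fitting. If the donor is present, calibrate against new data from pure wild type or a verified donor-free library. Poor correlation between ethanolamine and donor load does not rescue the original data. If testing is impossible, mark added reactions as provisional and state that carryover was not excluded.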